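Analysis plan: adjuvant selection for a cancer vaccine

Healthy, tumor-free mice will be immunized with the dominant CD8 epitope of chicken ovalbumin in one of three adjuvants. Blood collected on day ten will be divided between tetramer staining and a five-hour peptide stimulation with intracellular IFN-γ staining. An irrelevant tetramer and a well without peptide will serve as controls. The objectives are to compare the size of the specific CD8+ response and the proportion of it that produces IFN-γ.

Response size will be defined as the tetramer-positive percentage of live CD8+ T cells, less the irrelevant-tetramer background. This value will also serve as the denominator for the functional endpoint.

That choice would be unsafe for recently primed, self-reactive cells recovered from tumors. Low receptor density or affinity can leave such cells unstained even though they respond to a high peptide dose. The present samples consist of circulating cells raised against a strong foreign epitope in animals without tumors, so that concern does not apply, and the conventional analysis will be used.

For each mouse, the IFN-γ-positive percentage in the unstimulated well will be subtracted from that in the stimulated well. Gates will admit cells with reduced CD3 and CD8, since activation lowers both. The net percentage will be divided by response size to estimate the producing proportion.

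Both endpoints will be compared across adjuvants with the mouse as the unit of analysis. Individual values will be plotted, and group differences will be given with 95% confidence intervals.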